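A treatment can alter the reporting of an event as well as the event. Today's reading gave an example: oxidants activate bacterial promoters, but probably also harm the β-galactosidase used to follow them, or its production. A strong inducer can then rank below a mild one.

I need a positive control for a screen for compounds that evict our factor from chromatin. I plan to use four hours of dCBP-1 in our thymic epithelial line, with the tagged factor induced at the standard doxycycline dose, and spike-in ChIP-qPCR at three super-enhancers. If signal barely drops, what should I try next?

My reporter is also made under treatment, so altered output could offset the effect I want. For β-galactosidase, read tagged factor. The sign differs, though: even a short spell of CBP/p300 degradation can push transgene expression up, at least in one line. I might discard a good control because extra protein disguised weaker binding, which the spike-in wouldn't correct.

Bacteriologists can switch to RNA, but occupancy requires protein, so I'll equalise it. First comes a quantitative nuclear immunoblot of both arms, timed as for ChIP. If the degrader arm is higher, I'll titrate its doxycycline down to match vehicle. Then I'll repeat the ChIP, checking abundance and depletion alongside. Any masked eviction should then appear.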